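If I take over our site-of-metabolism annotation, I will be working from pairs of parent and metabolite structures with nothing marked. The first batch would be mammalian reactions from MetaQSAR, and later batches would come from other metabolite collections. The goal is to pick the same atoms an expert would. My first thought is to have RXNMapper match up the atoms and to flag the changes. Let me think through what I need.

I need both a sound atom match and a sound rule for naming the site. RXNMapper alone leaves me with exact expert agreement in about half of MetaQSAR reactions. LocalMapper lifts that to two thirds, and so does maximum common substructure (MCS) alignment, which lines up the shared portion of the molecules. AutoSOM, meaning MCS plus chemical rules for additions, eliminations, complex changes and symmetry, gets beyond 90% there. That settles the first batch, once I have put aside records covering several reactions.

Whether RXNMapper also trails in other collections is an open question, and if it does I would be filing avoidable errors. For each new source, I'll run it and MCS on about 100 pairs, including hydroxylations, and read the maps wherever labels conflict. Few conflicts would let me keep RXNMapper, although agreement doesn't prove correctness. Good maps with poor labels would call for new labelling rules. Bad maps that MCS gets right would make me switch. Where both go wrong, I'll try restoring omitted co-reactants and annotate anything still failing myself.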